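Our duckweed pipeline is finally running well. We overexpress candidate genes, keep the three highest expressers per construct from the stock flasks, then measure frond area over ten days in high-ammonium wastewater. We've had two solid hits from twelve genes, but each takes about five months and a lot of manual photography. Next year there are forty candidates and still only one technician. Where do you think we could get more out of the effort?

I'd automate the photography first, then overlap constructs in batches so that the five months is mostly waiting time. Have your technician log hours for a fortnight to confirm where the labour goes.

A fixed camera over a diffuse light pad, with a plate jig, scale marker and QR labels, is enough. Use six- or twelve-well plates, measure area with Fiji or PlantCV, and calculate relative growth rate from days 0, 3, 7 and 10. Check it against your manual measurements, and see whether your existing data pick the same hits by day seven.

Then screen in two tiers. Start ten constructs every six to eight weeks, and test three lines each in about four randomised wells, with empty vector and a known hit in every run. Save full replication and ordinary-medium comparisons for promising genes. Freeze aliquots of one wastewater batch and monitor pH, which strongly affects ammonia toxicity.

One cheap change could also rescue candidates. Choose lines on expression after several days in wastewater, since even a constitutively driven transcript can fall under stress and make a protective gene look useless. How often that happens is unknown, so run qPCR on your existing hits and misses in both stock medium and wastewater, with three pools each and references that are stable in both. If one line loses expression, choose another. If all of a gene's lines do, count that miss as inconclusive and suspect the construct. If the highest expressers grow poorly, include a moderate one.

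Should transformation prove the real bottleneck, outsource the cloning and run the best twenty first, favouring pathways related to your two hits.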